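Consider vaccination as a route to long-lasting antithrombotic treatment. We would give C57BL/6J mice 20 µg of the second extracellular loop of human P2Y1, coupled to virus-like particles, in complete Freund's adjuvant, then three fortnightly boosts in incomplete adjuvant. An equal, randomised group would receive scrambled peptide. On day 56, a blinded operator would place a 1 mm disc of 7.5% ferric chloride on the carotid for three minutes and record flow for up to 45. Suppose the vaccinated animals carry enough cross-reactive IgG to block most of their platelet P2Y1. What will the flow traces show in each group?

P2Y1 mediates ADP-induced calcium release, shape change and the start of aggregation. Blocking most of it should slow thrombus growth and reduce stability, although collagen, thrombin and P2Y12 signalling remain available.

If the experiment gave a convincing but wrongly interpreted delay, the likeliest hidden step would be clearance of IgG-coated platelets. Scrambled peptide on the same carrier would control for adjuvant inflammation but could not reveal this. However, P2Y1 is sparse, at roughly hundreds of copies per platelet, compared with tens of thousands for the glycoproteins usually targeted in immune thrombocytopenia. Mouse platelets also lack the activating receptor FcγRIIA. Counts would probably have to fall by well over half, roughly 70 to 80 percent, to delay carotid occlusion substantially. Such depletion is unlikely with so little bound antibody, and a blood count before injury would check it.

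A false negative could instead arise if the injury generated enough thrombin to bypass P2Y1. Severe injury can do this, but 7.5% ferric chloride for three minutes is a moderate challenge that generally remains sensitive to platelet inhibition. It is more likely to limit protection than to erase it.

The scrambled-peptide group should therefore show flow declining to zero and remaining there, roughly 5 to 15 minutes after injury. Vaccinated mice should maintain flow longer and reach stable occlusion later, often with dips and recoveries as unstable thrombi break away. Some may remain open at 45 minutes and should be recorded as censored at that time, but complete protection in every animal is not expected. With platelet counts preserved, this delay can reasonably be attributed to P2Y1 blockade.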